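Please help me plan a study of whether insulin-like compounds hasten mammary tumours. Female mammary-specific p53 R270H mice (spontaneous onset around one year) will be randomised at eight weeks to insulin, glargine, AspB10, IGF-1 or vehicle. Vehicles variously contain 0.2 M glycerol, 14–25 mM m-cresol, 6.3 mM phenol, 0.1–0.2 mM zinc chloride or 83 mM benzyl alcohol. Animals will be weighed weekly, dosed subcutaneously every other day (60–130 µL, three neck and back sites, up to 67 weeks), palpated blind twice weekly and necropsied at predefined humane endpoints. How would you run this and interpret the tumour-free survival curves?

I picture one mouse being lifted, restrained and injected about 235 times. Each time her corticosterone rises and settles within an hour or two, while the preservative stings, disperses and is cleared. Could that shift tumour onset? Perhaps slightly, but controls experience it too. To mislead me, the vehicles would have to differ in effect by weeks, which seems unlikely from brief local exposures. Her mammary tissue reaches the shoulders, though, so an injection lump could pass for a tumour without histology.

With active compound, her receptors signal within minutes, her glucose falls and she eats. Severe hypoglycaemia could remove her before a tumour appears, but tolerated doses and accessible food should make that rare. Between doses she recovers, still the tumour-prone animal I meant to study.

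I would run it as planned, piloting doses with glucose measurements, rotating sites, matching vehicles as closely as possible and confirming tumours histologically. I would compare time to first mammary tumour using Kaplan–Meier curves and hazard ratios, censoring and separately reporting tumour-free deaths. I expect control onset near one year. An earlier curve indicates that the compound hastens tumours at that dose, most plausibly with AspB10 and IGF-1, while glargine versus insulin tests for analogue-specific risk.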